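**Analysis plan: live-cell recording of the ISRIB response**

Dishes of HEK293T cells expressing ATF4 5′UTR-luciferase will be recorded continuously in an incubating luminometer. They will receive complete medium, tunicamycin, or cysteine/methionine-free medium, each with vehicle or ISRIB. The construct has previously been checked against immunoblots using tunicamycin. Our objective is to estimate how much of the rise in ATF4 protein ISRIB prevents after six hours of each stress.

The protein endpoint will come from immunoblots of dishes lysed immediately after their six-hour reading. A flat trace is insufficient, because starvation stimulates this construct weakly and ISRIB can erase that signal while endogenous ATF4 stays partly elevated. The earlier tunicamycin check does not cover starvation.

For every stress and assay, we will divide the decrease caused by ISRIB by the increase caused by stress alone. We will show fold induction alongside and flag ratios whose denominator approaches replicate noise. Luminescence and protein estimates will be tabulated separately.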